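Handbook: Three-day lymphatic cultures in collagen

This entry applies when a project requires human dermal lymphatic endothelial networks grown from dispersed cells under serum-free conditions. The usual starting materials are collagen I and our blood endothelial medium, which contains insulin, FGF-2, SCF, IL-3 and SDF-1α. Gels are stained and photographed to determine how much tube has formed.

The cells are lymphatic, but the medium was designed for blood endothelium. Used alone, it yields mainly cords that appear to disassemble, so drugs opposing regression go in from the outset.

1. Embed passage 3–9 cells at 2 million/mL in 2.5 mg/mL collagen, allowing 30 minutes for it to set around them.
2. Supply the five factors using Medium 199 with Reduced Serum Supplement II (the insulin source), 50 ng/mL FGF-2, and 40 ng/mL each of SCF, IL-3 and SDF-1α.
3. Add 10 µM forskolin and 100 µM IBMX to elevate cyclic AMP, 10 µM SB239063 to block p38, and 10 µM tubacin to block HDAC6. Feed immediately. This is the decisive step, and it requires neither VEGF-C nor phorbol ester.
4. Replace the complete medium at 48 hours and fix at 72, because hollow, branched networks emerge over this interval.
5. Inspect CD31-stained confocal cross-sections, since cords can resemble tubes from above. Measure area at preset positions to avoid bias.
6. Run factors-only gels alongside, because the recipe rests mainly on one laboratory's imaging.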